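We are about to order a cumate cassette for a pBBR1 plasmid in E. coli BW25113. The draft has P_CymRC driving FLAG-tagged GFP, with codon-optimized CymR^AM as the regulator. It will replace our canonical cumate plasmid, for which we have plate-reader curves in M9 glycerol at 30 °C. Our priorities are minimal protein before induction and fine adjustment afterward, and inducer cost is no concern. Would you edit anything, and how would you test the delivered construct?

Edit two codons so that the repressor encodes Ser110 and Ala171, and order everything else as drawn. With S110G and A171V left in, your replacement would probably leak more than your present plasmid and offer a narrower dosing window. With wild-type residues in the engineered, codon-optimized cassette, it should leak less than either design. The size of that gain is not established, so measure it.

Make the unedited version too, and test both beside the canonical circuit with identical backbones and reporters. Try 0, 3, 6, 12, 25, 50, 100 and 200 µM cumate at equal solvent, adding higher doses if needed for a plateau. Plot (fluorescence − blank fluorescence)/(OD600 − blank OD600), and read off basal level, top level and graded width. Reciprocal residue swaps can resolve an unexpected ranking.

Follow with an anti-FLAG blot of uninduced cultures. Then substitute lacZ and compare uninduced activity with LacZ-free cells. Should that residue of activity matter, test single-copy integration. For later physiology, include empty-circuit and circuit-free vectors, each with and without inducer.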